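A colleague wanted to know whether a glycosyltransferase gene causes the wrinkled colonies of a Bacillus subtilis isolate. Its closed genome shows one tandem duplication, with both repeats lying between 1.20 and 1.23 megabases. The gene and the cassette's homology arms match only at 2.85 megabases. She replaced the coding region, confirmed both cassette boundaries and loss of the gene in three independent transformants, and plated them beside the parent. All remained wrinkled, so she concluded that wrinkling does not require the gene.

Her conclusion is sound. A duplication complicates a knockout when the target lies inside the repeated segment. The cassette can then enter either copy, and the recovered clones may all carry it in the same one, leaving the copy responsible for the trait untouched. In that situation, even a large collection of unchanged transformants says little until each insertion has been assigned to a copy.

Here, the coordinates settle the matter. The gene lies more than a megabase from the repeats, and the homology arms have only one place to recombine. Her checks show that the replacement occurred there and that the coding region is gone. There is no second copy to have escaped, so counting insertions by copy or building a reporter from the duplication junction would add nothing to this conclusion.

She should report that the gene is dispensable for wrinkling on this medium, at the resolution of a visual colony comparison. She can then move to her next candidate as planned.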